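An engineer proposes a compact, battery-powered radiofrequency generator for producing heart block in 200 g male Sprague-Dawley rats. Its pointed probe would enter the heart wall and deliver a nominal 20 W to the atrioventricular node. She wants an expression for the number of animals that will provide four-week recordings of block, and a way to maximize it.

A recording requires survival and then persistent block. Therefore, yield = number operated × fraction surviving × fraction of survivors blocked.

Penetration targets the last factor but endangers survival. With conventional electrosurgery at 20–25 W in these rats, embedded needles often stick and cause fatal bleeding, though some laboratories avoid this. A polished, blunt 0.8 mm tip resting on the surface, clear of the aorta, keeps both fractions high.

Whether her generator behaves likewise is unsettled. If so, pointed probes will cost animals. Compare tips for sticking on cadaver hearts, measure both fractions in a small approved pilot, and choose by yield.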